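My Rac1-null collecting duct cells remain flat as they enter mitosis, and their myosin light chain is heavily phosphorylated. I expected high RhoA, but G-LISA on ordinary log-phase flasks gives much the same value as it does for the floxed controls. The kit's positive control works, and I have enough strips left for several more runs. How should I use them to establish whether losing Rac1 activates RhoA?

Spend them on G2-arrested cells, with asynchronous and double-thymidine G1/S cultures alongside. Rac1 loss can elevate RhoA specifically before mitosis, and the other cells in a log-phase flask swamp that signal. Give both genotypes about 9 µM RO-3306 for 16–20 hours and verify comparable enrichment by DNA content. Lyse on ice straight from the block, since released mutants can reach mitosis first. Compare genotypes within each condition at equal protein in three independent runs. Support for this timing is limited and arrest can disturb signaling, so also test whether Y-27632 rescues rounding without synchronization.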